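An enzymologist naturally assumes that an unchanged gel band means an uncut protein. But histone H1 can lose a scrap of its tail to the protease SPRTN and still run in essentially the same place, so cleavage goes unnoticed.

The opposite mistake arises in searches for self-cleaving DNA. In leftover salt, intact guanine-rich strands can curl up and keep pace with shorter, cleaved ones, so cleavage is imagined. Each error comes from equating location with identity.

Try this exercise.

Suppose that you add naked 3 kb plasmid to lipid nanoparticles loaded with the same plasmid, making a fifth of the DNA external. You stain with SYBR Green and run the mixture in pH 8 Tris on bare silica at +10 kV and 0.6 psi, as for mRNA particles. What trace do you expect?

To solve it, notice that only travel time distinguishes two fluorescent forms, and forms with matching speeds give one signal. Naked plasmid could hide like the clipped histone, making encapsulation look complete. Alternatively, particles could pose as free DNA, as folded strands pose as product.

Whether the speeds match has to be known: here they do for plasmid, though not for mRNA. Expect overlapping signals with no clean free-DNA peak. To see the added fifth, suppress electroosmotic flow with a neutral coating and use −10 kV with 0.6 psi forward pressure. Free plasmid then emerges well ahead of the particles, in a peak that grows with further additions.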